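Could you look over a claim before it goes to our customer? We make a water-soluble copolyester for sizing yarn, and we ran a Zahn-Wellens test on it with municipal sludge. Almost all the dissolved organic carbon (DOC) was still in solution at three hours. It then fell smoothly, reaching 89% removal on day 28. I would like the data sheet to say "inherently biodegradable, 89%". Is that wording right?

For now, write: "DOC removal was 89% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower." Your three-hour sample only rules out rapid sticking of the intact polyester. Fragments released later can bind to sludge or glass and give the same smooth curve.

To support a claim, measure oxygen uptake and DOC in the same bottles. Use washed sludge, aerated overnight, at 100 mg solids/L with 30 mg polymer carbon/L. Set up replicate sealed bottles with pressure sensors, sodium hydroxide traps and enough air for both polymer and sludge. Include blanks, a reference and a toxicity control. Incubate for 28 days in darkness at a constant 22–25 °C, measuring DOC at both ends.

Biodegradation is 100 × (test oxygen uptake − blank uptake)/theoretical oxygen demand of the dose. Expect it to trail DOC removal by roughly 10–20 points because cells retain carbon. A much wider gap, with oxygen below 60%, suggests removal without mineralization. Base your claim on oxygen, and state that this modified test is not standardized.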